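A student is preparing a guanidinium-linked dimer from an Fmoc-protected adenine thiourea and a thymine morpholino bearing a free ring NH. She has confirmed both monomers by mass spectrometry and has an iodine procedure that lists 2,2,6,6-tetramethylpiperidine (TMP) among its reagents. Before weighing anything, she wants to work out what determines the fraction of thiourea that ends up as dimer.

Iodine and base remove hydrogen sulfide (33.99 Da), leaving a carbodiimide. The morpholino captures it with rate constant k₁, but TMP (141.15 Da), although bulky, also does so with k₂. Neglecting water, the instantaneous dimer fraction is

k₁[morpholino] / (k₁[morpholino] + k₂[TMP]).

The TMP term produces the major side products, with the adduct at thiourea + 107.16 Da. Lowering TMP only shrinks that term. Substituting N-ethylmorpholine eliminates it, because tertiary amines form no stable guanidine. Use a large excess, initially 10–20 equivalents, since this mild base then increases the yield and spares Fmoc.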